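Can you underfeed an organism without ever deciding to feed it less?

Nematode researchers add auxin to agar to destroy a tagged protein. At high doses, auxin from ethanol stocks appears to thin the bacterial lawn that the worms eat, for reasons still unknown. Hunger may then pass for an effect of losing the protein.

Gut microbiologists, seeking realism, may incubate mouse fecal bacteria in diluted fecal fluid alone. A marker of DNA synthesis then labels almost nothing, probably because the fluid cannot sustain replication. Mixing in rich broth restores labeling.

In both, a choice made for another purpose also changes the food supply.

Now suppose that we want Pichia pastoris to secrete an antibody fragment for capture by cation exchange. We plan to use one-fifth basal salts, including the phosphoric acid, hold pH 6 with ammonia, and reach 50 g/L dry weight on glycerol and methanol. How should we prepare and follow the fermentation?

Like the auxin stock, the dilution has a dietary side effect. Starting ammonium comes from neutralizing the acid, so it drops from about 350 to 70 mM, and the controller senses only acidity. A good strain could look as inert as those gut bacteria.

What neither comparison predicts is that proteolysis can start abruptly and consume all the fragment already made. Nitrogen starvation may release proteases, though evidence is thin. Feeding afterward cannot recover the protein, and a daily check may miss the onset.

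So add 5 to 6 g/L ammonium chloride before adjusting the pH and inoculating. During the pilot, measure ammonium and save supernatant for reducing gels every few hours. Expect about 12 mS/cm of extra initial conductivity, and dilute or diafilter before the column.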